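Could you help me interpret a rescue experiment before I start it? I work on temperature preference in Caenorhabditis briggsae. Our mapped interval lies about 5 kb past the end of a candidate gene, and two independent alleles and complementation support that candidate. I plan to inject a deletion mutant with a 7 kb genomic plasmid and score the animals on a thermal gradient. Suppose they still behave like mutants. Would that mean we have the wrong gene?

No, because your plasmid may lack something the gene needs. In C. elegans, the social behavior of exp-1 mutants is rescued by two co-injected fosmids spanning 70 kb, but not effectively by either alone or by a compact tagged construct. That pair adds dose and neighboring genes as well as length. For C. briggsae, treat this as a risk to check.

Start with your plasmid, and keep it if it works. If it fails, proceed as follows.

1. Prepare one mixture with a single fosmid containing the untagged gene and your interval, and another with a wider overlapping pair.
2. Equalize candidate gene dose, total DNA and marker.
3. Score temperature preference in at least three independent lines per mixture.

Rescue by the single clone makes the wider span unnecessary. Rescue by the pair alone shows that its extra sequence matters, so confirm that disrupting your candidate in the pair abolishes rescue before you trim the ends. If both fail, the transgenes have settled nothing, and you should retain the candidate on its alleles and complementation.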